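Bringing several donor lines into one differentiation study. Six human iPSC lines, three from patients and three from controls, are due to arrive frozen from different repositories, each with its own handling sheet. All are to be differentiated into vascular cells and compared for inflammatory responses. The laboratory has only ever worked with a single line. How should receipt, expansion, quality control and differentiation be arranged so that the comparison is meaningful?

Move all six lines onto one culture system, bank them, and differentiate patients and controls side by side, so that handling cannot masquerade as disease. Allow three to four months before comparisons begin.

Thaw each line according to its own sheet, two or three at a time with patients and controls mixed, and quarantine until mycoplasma-negative. Freeze a few early vials, then adapt to your usual medium and matrix for at least three passages. Half-and-half medium helps reluctant lines.

Bank about 10 master and 20 working vials per line. Check STR identity, karyotype or SNP array, pluripotency markers and patient genotype, then work within ten passages of the bank. Record donor sex, age and reprogramming method, especially where repository coincides with disease status.

Pilot the differentiation with your familiar line alongside, titrating seeding density and CHIR99021 (roughly 4 to 8 µM). Prefer one protocol, but allow minor adjustments to reach common release criteria, such as over 90% CD31/VE-cadherin positivity after sorting for endothelium.

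Run at least three independent differentiations with shared reagent lots, splitting into balanced blocks if six lines are unmanageable. Stimulate at matched passage and confluence, for example with 0, 0.1, 1 and 10 ng/mL TNF, since saturating doses can hide differences.

Analyse by donor, because repeats still leave three per group. Only large effects will be convincing, so add isogenic controls if the disease is monogenic.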